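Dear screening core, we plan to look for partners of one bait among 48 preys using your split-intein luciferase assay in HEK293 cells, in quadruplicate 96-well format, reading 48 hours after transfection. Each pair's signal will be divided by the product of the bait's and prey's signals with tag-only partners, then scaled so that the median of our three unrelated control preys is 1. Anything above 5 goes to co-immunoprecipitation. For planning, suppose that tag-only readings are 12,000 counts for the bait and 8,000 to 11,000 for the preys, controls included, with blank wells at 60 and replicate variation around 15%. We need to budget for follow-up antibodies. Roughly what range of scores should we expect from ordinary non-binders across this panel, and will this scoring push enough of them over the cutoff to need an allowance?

Dividing by a product can inflate scores when a prey's tag-only signal is unusually low, particularly near the blank. Here the lowest reading is 8,000 counts against a blank of 60, so no denominator is close to the detection floor. The bait's 12,000 counts are common to every pair and cancel on scaling to the controls.

The tags themselves also generate signal, since intein halves can associate unaided and splicing is irreversible. That background accumulates over 48 hours and depends on expression, but it is what the tag-only wells measure. Even if the correction were entirely inappropriate and non-binders all gave the same raw signal, it could introduce only a 1.4-fold spread across these preys. Assuming a control median near 9,500 counts, scores would run from about 0.86 to 1.19. The controls share the panel's range, so they give no sign of distorting the scale.

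Noise adds little. With 15% variation per well, a quadruplicate mean varies by 7.5%, and the ratio of two such means by about 11%. Uncertainty in the control median brings this to roughly 13%, partly as a shift common to the whole panel. Even a prey starting at 1.4 would need a further 3.6-fold rise to reach the cutoff. Sharing a compartment with the bait could raise an individual prey's encounter rate, but nothing supplied suggests such an effect, let alone one that large.

Ordinary non-binders should therefore cluster around 1, with nearly all between about 0.6 and 1.6, and the scoring should push none of the 48 above 5. Confidence in that conclusion is high. Keep the scoring and cutoff, and budget antibodies for the anticipated real candidates with no extra allowance.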